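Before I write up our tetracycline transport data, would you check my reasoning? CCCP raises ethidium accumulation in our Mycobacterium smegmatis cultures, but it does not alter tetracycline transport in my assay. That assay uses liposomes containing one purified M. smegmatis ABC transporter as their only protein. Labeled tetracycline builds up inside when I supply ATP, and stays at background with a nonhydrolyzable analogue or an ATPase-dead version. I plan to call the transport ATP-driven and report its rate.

Go ahead with that conclusion. An unchanged drug signal under CCCP is misleading when it comes from intact cells and is used to dismiss proton-driven pumps. Cells contain many exporters, and a dose that affects ethidium may fail to reveal export of something else. Sorting that out takes knockdowns, measurements in live and fixed cells, and rescue with active protein.

Your liposomes contain a single purified protein, so there is no unidentified pump to overlook. The nucleotide and mutant controls also give positive evidence that hydrolysis is needed.

For the write-up, plot internal tetracycline against time and fit the early linear portion. Subtract the slope obtained with the nonhydrolyzable analogue, convert label to moles, and divide by the amount of reconstituted protein. Report the mean and spread across independent reconstitutions, stating the ATP and tetracycline concentrations. Display the ATPase-dead and CCCP conditions beside the main result.

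State that this protein transports tetracycline in an ATP-hydrolysis-dependent manner in liposomes. The culture ethidium data are unnecessary for that claim, and you need no further experiment to make it.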